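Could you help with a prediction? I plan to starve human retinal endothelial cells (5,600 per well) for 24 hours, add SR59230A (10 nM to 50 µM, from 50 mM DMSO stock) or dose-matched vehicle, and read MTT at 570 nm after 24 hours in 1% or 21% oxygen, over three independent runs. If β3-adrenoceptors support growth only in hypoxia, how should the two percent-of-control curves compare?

Hypoxia can itself change MTT reduction, but normalizing to vehicle at the same oxygen level largely cancels that, and DMSO is matched and at most 0.1%. Dose matters more. At tens of micromolar, SR59230A far exceeds what receptor blockade requires and may lower both curves nonspecifically. It also blocks other adrenoceptors, so separation would support a β3 role without proving it.

If your hypothesis holds, the hypoxic curve should fall below 100% over roughly the submicromolar to low micromolar range, while the normoxic curve stays near 100%. Both may drop and converge toward 50 µM.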